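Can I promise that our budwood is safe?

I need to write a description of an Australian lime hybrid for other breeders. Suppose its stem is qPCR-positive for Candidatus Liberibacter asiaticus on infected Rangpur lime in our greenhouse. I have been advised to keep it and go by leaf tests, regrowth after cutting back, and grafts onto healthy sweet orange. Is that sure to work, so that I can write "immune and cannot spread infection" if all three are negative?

Those tests clearly separate such scions from susceptible sweet orange, but they do not prove immunity or that a plant could never be a source of infection.

The advice is right. Several Oceanian genotypes on that rootstock have positive stems despite negative leaves, negative regrowth and no graft transmission, so bark alone misclassifies them. Alongside sweet orange controls, monitor leaves for 24 months, test graft recipients at 12 and 24 months, and finish by testing regrowth 30 days after cutting back.

With those results negative, keep the hybrid and write: "Resistant in greenhouse graft tests, with bacterial DNA in the stem but no detected leaf infection, regrowth infection or budwood transmission."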